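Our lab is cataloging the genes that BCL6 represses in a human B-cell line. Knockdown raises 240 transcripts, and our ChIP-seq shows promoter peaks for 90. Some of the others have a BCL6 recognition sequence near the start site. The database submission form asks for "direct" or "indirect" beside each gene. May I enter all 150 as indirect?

Enter the motif-bearing genes as "possibly direct, binding unconfirmed," using a comment if necessary, and reserve "likely indirect" for those with neither motif nor peak. Conventional ChIP overlooks some occupied BCL6 sites, mainly in closed chromatin. A second good dataset may reveal many, yet a site absent twice could still be bound. Keep the provisional label until you have tested without crosslinking or antibodies, for example by targeted UV damage footprinting. The function of these hidden sites is largely untested, so mutate the motif before claiming direct repression.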